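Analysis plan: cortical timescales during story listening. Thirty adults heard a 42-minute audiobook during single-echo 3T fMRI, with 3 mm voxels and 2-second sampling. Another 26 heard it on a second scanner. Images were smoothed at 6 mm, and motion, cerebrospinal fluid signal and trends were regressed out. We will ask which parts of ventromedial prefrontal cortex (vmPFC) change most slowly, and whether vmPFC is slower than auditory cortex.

Our primary outcome will be the timescale map adjusted for temporal signal-to-noise ratio (tSNR). Raw maps could mislead because poor signal near the sinuses appears to act as slow noise, lengthening autocorrelation. Signal quality may account for about half the variance across vmPFC voxels.

1. We will calculate tSNR as temporal mean over standard deviation, taking the mean before denoising.
2. We will fit A(t) = a·exp(−bt) + c to each voxel's autocorrelation through 100 seconds, or longer if it has not flattened. Decay time will be ln[a/(0.1 − c)]/b. We will flag fits with c ≥ 0.1 and try other thresholds.
3. Because findings differ between laboratories, we will plot decay against tSNR to check the relationship here.
4. We will regress decay on tSNR within each sample, then correlate the residual maps. Agreement will indicate reproducible structure, although anatomical artifacts could also replicate.
5. We will compare median vmPFC and auditory decay times, repeating this with voxels matched on tSNR. Conclusions will rest on their ordering, since absolute durations can vary twofold between acquisitions.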